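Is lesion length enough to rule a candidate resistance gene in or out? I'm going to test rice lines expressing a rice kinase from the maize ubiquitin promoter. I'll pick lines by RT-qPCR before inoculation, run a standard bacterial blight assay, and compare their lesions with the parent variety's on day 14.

**Best answer:** You also need expression data from diseased leaves. In Pseudomonas-infiltrated Arabidopsis, supposedly constitutive 35S transgenes show lower, unchanged or higher output, and labs' results don't agree. That makes your promoter worth checking, especially as blight might induce the native kinase.

Sample inoculated and mock leaves from at least three plants per line and parent, at 14 to 20 hours and on day 14. Amplify a sequence common to both copies, using references unaffected by infection.

Count unchanged lesions against the gene only where expression clearly tops the infected parent's.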